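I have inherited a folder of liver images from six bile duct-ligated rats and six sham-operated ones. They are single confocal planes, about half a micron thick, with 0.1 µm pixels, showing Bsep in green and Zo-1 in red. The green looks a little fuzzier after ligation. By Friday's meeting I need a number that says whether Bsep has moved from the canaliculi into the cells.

My instinct is to divide mid-canaliculus brightness by cytoplasm. But what would a dark middle mean? A plane this thin could simply have missed the microvilli and crossed open lumen. That explanation is unproven, but it would account for center ratios and inside/total fractions separating groups poorly. Two equally bright Zo-1 peaks tell me where membrane is in focus, so I should read Bsep there and skip the middle.

I need perpendicular profiles, 8 by 0.3 µm, across straight, unbranched stretches. Looking only at red, I'll require peaks 0.8–2.5 µm apart and matched within 15%, a valley under 20% of the lower peak, and flat tails. Weighting symmetry and valley depth equally, I'll keep each image's best 20–30.

Then I'll sum green over both sides. M covers 0.5 µm centered on each peak, N the next 0.5 µm outward, and F a 1 µm window deeper in the cell. Retrieval should lower M/(N + F). I'll check that the shams agree, then compare six rat averages against six.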